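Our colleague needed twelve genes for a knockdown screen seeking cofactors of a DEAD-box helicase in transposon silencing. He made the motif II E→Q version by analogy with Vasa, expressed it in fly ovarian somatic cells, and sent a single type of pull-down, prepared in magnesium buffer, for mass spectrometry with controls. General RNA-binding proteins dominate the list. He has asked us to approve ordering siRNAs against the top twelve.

The order should wait, because the screen cannot find cofactors that the pull-down lost. A substitution that traps Vasa's partners can loosen those of another helicase, even while the enzyme stays locked on RNA. His list might therefore mainly reflect neighbors on that RNA.

He should repeat the purification with full-length wild type under three conditions. The first replaces magnesium with 1 mM EDTA and includes no ATP, aiming to halt hydrolysis and release at lysis. The second uses 5 mM magnesium acetate, and the third uses magnesium with ATP or AMP-PNP. Each gets an hour of binding at 4°C and three washes in its own buffer.

Since chelation has been tried on very few helicases, he should inspect bait-specific bands by silver staining first. The mutant can run alongside and stays only if it does better. He should then sequence the proteins recovered with and without nucleotide, as each state can favor different cofactors. The twelve targets should come from hits that survive reciprocal endogenous immunoprecipitation and binding tests with purified helicase.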